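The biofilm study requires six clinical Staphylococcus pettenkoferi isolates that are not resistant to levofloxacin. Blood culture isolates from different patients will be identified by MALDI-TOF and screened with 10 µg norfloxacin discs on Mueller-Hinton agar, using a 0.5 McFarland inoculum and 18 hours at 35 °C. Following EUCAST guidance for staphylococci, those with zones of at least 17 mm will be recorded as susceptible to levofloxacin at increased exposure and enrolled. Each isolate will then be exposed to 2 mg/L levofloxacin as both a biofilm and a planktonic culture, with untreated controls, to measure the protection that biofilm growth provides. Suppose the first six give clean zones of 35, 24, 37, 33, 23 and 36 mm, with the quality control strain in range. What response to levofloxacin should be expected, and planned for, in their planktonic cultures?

All six zones clear 17 mm, but they fall into two groups. Four lie between 33 and 37 mm, and two sit about 12 mm lower. Could that be technique? Inoculum and agar depth can move a zone by a few millimetres, but with clean edges and the control strain in range, I doubt they explain this gap. MALDI-TOF makes a mixture of species unlikely too. The simplest reading is that two isolates have acquired reduced quinolone susceptibility, through a target mutation or efflux.

Does that matter if they pass the screen? Norfloxacin is a surrogate, and its cutoff rests mainly on commoner staphylococci. Quinolones differ in how much they act through gyrase and through topoisomerase IV, so a gyrase change could affect levofloxacin substantially while leaving a passable norfloxacin zone. In a species whose apparently normal zone is 35 mm, an isolate can lose a great deal of susceptibility before it reaches 17 mm.

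The planned dose leaves little room for that. Wild-type staphylococci typically have levofloxacin MICs near 0.25 mg/L, so 2 mg/L is about eight times the inhibitory concentration. I cannot convert millimetres of one drug into an MIC of another, but an eightfold to sixteenfold rise is plausible, and would give 2 to 4 mg/L. Those isolates would be resistant, and their planktonic cultures would merely stall or keep growing. With little planktonic killing to compare against, their biofilms would appear to offer little protection. Untreated controls would reveal the poor response, but could not rescue the comparison.

I expect inhibition and probably substantial killing in the four isolates with large zones, and I would plan for weak killing or growth in the other two. I am fairly confident that those two differ biologically, and less sure that they cross the resistance breakpoint. Before enrolling any, I would measure levofloxacin MICs by broth microdilution on all six and replace those above 1 mg/L.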